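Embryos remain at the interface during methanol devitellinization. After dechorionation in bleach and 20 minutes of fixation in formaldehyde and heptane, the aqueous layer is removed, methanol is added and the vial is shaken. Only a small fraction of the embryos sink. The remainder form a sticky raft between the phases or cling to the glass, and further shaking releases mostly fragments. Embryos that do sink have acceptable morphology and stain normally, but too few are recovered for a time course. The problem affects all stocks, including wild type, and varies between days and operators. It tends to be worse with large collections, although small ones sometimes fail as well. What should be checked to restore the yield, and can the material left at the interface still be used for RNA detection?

The likeliest cause is water carried into the methanol step, followed by incomplete dechorionation. Both vary with operator and worsen with large collections. Check in this order:

1. Remove all the aqueous phase, including droplets among the embryos, with a fine pipette. Add at least one heptane volume of fresh, absolute methanol and immediately shake hard for 30 to 60 seconds. Two phases should remain, so add heptane if needed.

2. Confirm dechorionation under a microscope. Use fresh 50% bleach for two to three minutes, until embryos are shiny and lack appendages, then rinse well and blot.

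3. Avoid overloading. Use no more than about 100 microliters of embryos per 20 mL vial, and shake hard enough during fixation to mix the phases.

To distinguish these, split one visibly dechorionated collection into small and large loads, draining both thoroughly. If both work, water or bleaching was responsible. If only the small one works, it was crowding. If neither does, replace the methanol and fixative.

Intact raft embryos can sometimes be rescued with fresh heptane and methanol. Use those that sink after checking their staining against a good batch. The rest need rehydration and hand peeling, because the vitelline membrane blocks probes. Discard repeatedly shaken material, and use fresh collections for quantitative counts.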